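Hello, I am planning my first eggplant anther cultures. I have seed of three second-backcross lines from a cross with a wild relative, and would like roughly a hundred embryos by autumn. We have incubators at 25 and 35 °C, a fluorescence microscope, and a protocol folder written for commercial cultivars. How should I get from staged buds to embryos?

Notice that your instructions were written for material of a different origin. A standard condition reflects the needs of whatever it was developed on, and newcomers with other needs can fail under it while being perfectly capable. Enzyme screens suffer from this. Some fungal glutathione transferases cleave a test ester unaided but seem dead when the customary glutathione is added, probably because it gets in the ester's way.

Your folder probably specifies C medium, with 12% sucrose, 2,4-D and kinetin. If that suits your lines badly, you would get callus even from well-staged anthers, and might write them off as recalcitrant.

Such genotypes can form direct embryos within a month on half-strength MS with vitamins, 1.5% sucrose and 2 mg/L zeatin riboside. We don't know why, and it is established in only one family. So begin with both media, using three dishes of 15 anthers per line on each. Incubate for eight days at 35 °C in darkness, then at 25 °C with 16 hours of diffuse light, subculturing every 15 days after induction on R regeneration medium with 3% sucrose and 0.1 mg/L kinetin. Tally embryos and callus separately, choose each line's better medium, and divide your target by its normal embryos per anther to size the main run.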